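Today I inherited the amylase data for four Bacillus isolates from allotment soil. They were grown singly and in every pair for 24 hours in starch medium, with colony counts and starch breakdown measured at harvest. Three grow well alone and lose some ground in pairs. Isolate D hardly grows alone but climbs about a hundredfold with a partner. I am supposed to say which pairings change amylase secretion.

I cannot just credit D with a hundred times its solo activity. Amylase can plateau with density, so that could invent suppression, while scaling down the other three could invent stimulation. I need solo activity curves for all four.

I will work in rates and check that mixed supernatants add, allowing for dilution. Each density series must span the solo and paired counts, at 24 hours with equal starting starch. D gets graded partner spent medium, starting at 1:40 to 1:10, passed through a 30 kDa filter if the amylases exceed 50 kDa. Filtrates must be inactive, and different donors must give one curve.

I will fit V(n) = un/(K + n), with plateau u and half-saturation density K, and test it against proportionality. Summing at paired counts gives P, and summing at solo counts gives S. The measured monoculture sum checks S and stays as my benchmark.

For each pair I will report P − S for growth and observed minus P for apparent secretion change, with propagated errors. D's remainder deserves caution, since miscalibration lands there too.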